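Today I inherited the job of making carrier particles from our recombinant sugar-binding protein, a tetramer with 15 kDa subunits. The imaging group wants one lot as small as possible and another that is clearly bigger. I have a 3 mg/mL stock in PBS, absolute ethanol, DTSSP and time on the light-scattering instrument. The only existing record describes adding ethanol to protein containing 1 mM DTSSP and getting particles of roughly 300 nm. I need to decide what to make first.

The natural first move is to add more DTSSP to freeze the particles young, then adjust the ethanol. But crosslinker present during desolvation can increase diameter with dose, and the ethanol ratio is probably a weak control. Presumably the reagent bridges crowded clusters, though that is unproven. My small lot should therefore form with no DTSSP at all.

1. I will stir 1 mL of stock at 600 rpm at room temperature and feed in 4 mL of ethanol at 1 mL/min.
2. I will spin for 15 minutes at 15,000 × g and sonicate the pellet into 1 mL of PBS, which has no competing amines. If a coating is wanted, that protein goes in here at 3 mg/mL.
3. Then I will add DTSSP to 5 mM and stir for an hour at 4 °C.
4. I will stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.
5. I will finish with 30 minutes at 20,000 × g and 4 °C, then sonicate into buffer.

That is my baseline, and I hope for around 200 nm. If recovery shows that the unfixed cores redissolve, I will use the least early DTSSP that saves them.

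For the bigger lot, early DTSSP becomes useful. Molar excess per subunit is DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL), so the old recipe used 1 × 15 ÷ 3, or fivefold. I will try 5-, 10- and 20-fold at 4:1 ethanol. The trend rests on one protein and has no established slope, so I need replicates, plus checks at 3:1 and 5:1.

I will size everything in PBS, use electron microscopy to tell large particles from clumps, and confirm that both lots return to monomers on a reducing gel.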